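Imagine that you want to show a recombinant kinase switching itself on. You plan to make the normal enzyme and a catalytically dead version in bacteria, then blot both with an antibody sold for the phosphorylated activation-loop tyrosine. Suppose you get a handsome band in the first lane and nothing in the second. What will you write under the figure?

Write "tyrosine autophosphorylation". You will be tempted to add a residue number, but think about what killing the enzyme does. It removes every phosphate the kinase would have put on itself. That lane goes dark whichever one your antibody sees, and repeating the blot won't change the logic.

DYRK1A shows the danger. People follow its Tyr321 with an antibody against phospho-HIPK2 (Tyr361). Yet swap that tyrosine for phenylalanine in the truncated rat enzyme, express it in E. coli, and the antibody still detects it, with no phosphate possible at the target. Your kinase and antibody may or may not do this, and neither a matching epitope nor published use will tell you.

So make your own tyrosine-to-phenylalanine mutant in the same system, and load it equally beside the other two. Does it rise above the dead enzyme's background? Then treat the antibody as not site-specific. Does it vanish? That supports specificity, provided the mutant still phosphorylates itself elsewhere. Run that third lane before you write the number.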